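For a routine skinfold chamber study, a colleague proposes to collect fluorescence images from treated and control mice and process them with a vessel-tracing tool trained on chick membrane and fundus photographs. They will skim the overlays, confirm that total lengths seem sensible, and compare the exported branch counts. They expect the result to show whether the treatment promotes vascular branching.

Have one person count the branches by hand, after inspecting the overlays on the widest vessels. Agree beforehand whether capillaries are included, then trace, skeletonize and count junctions, allowing about twelve minutes an image. Keep the same rater throughout, because people differ systematically even after shared training.

The proposed checks would miss a large discrepancy. In untreated C57BL/6J chambers, IKOSA CAM v3.2.0 without extra training yields up to roughly ten times the manual count while length and overlay both seem acceptable. It probably does so by rendering thick vessels as meshes and marking junctions more than once, though counting rules may contribute. A treatment that merely widens vessels could thus seem to promote branching, and a fixed divisor would not repair the comparison.

Counts from other tools or treated vessels need checking against hand tracings of identical regions in every group, including the densest images. For this study, judge branching from the manual counts, and keep the software for length once that agrees with the tracings.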